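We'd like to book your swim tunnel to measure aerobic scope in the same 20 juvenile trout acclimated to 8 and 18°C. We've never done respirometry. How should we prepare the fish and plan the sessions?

I'd PIT tag the fish, allow two weeks of recovery, and test half at 8°C first and half at 18°C first, so growth and experience aren't confounded with temperature. Use at least two tanks per sequence, change temperature by 1 to 2°C daily, and hold for three to four weeks before each round. If you can, allow six weeks or more after cooling from 18°C, since earlier warm acclimation may keep resting metabolism low in the cold. That's uncertain in trout, so compare the two sequences at each temperature before pooling them.

Send fish masses and lengths before booking, because an oversized tunnel gives poor oxygen signals. For each session:

- Fast the fish for 48 hours at 18°C or about 72 at 8°C, then weigh and measure it.
- Record resting uptake overnight at about 0.5 body lengths per second, alternating flushing and measurement. Keep oxygen above 80% saturation.
- Raise speed by 0.5 body lengths per second every 20 minutes until fatigue. Aerobic scope is the highest uptake minus standard metabolic rate, commonly the 20th percentile of settled readings.
- Measure background respiration before and after, and calibrate the oxygen probe at each temperature.

At one fish daily, you'll need 40 tunnel days, plus a few to practise on spare fish. Stagger acclimation starts to match. If that's too long, a three-minute chase followed by overnight recording in four static chambers takes about ten days, though it can underestimate maximum uptake.

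Confirm that your animal ethics approval covers tagging and exhaustive exercise before fixing dates.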